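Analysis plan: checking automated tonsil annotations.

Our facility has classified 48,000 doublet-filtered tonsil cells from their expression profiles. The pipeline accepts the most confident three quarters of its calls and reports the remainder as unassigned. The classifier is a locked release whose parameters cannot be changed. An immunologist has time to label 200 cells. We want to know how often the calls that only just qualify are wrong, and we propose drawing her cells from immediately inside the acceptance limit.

Rationale. Choosing cells near the 75th percentile of uncertainty causes trouble when their labels are used to train a classifier. It tends to give a poorer model than random selection, so for training one removes doublets separately and labels the most uncertain cells. Here the classifier is locked, and no label will feed back into it. The cells at the acceptance limit are the population we want to describe, so we will sample them as proposed.

Procedure.

1. We will rank all cells by the uncertainty score that the pipeline uses for acceptance, from lowest to highest.
2. We will define borderline calls as those between the 70th and 75th percentiles, giving a pool of 2,400 cells. These bounds will be fixed before labeling begins.
3. We will draw 200 cells from this pool at random, without replacement, and record the seed.
4. The immunologist will see their marker expression in shuffled order, with the automated calls hidden. She will assign each a type or mark it as unresolved.
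5. We will estimate the error rate as the number of disagreements divided by the number of resolved cells, with a 95% Wilson interval.
6. We will report the unresolved count and repeat the calculation over all 200 cells, treating unresolved cells first as correct and then as wrong.
7. We will tabulate which types are confused, treating small counts as descriptive only.

Interpretation. The estimate will apply to borderline accepted calls in this dataset, with the immunologist's judgment as the reference. It will not describe overall accuracy, which would require sampling across all accepted calls. Labeling the most uncertain cells would not answer our question, because the pipeline already leaves those unassigned.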